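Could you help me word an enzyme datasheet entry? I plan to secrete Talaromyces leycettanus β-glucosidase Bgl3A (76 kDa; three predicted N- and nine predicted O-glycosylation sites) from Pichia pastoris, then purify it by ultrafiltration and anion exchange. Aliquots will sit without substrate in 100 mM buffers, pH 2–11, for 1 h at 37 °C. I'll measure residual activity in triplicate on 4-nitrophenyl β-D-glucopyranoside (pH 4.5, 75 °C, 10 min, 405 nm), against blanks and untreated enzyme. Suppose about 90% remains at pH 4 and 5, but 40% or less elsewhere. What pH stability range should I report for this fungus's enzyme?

Residual activity measures irreversible damage during the hour of incubation. One possible artefact is carryover of 100 mM buffer, which could pull the assay away from pH 4.5 and make an activity optimum look like a stability window. That would matter with a large aliquot, but substantial dilution into well-buffered substrate removes it, and a pH check of the final mixture confirms this.

The larger concern is whose property is being measured. Pichia attaches its own mannose-rich glycans, and nine predicted O-sites alongside three N-sites give it considerable scope. Such chains can alter local packing, aggregation and refolding, and need not be protective. Anion exchange leaves them attached, and the untreated control carries them too. Secreted fungal β-glucosidases commonly tolerate several pH units, so a thermophilic one losing most of its activity in an hour at pH 6 and only 37 °C is suspicious. Host glycosylation is a plausible cause, large enough to change the range, and the native enzyme may well be more broadly stable.

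The data therefore support a range for this preparation only. Suitable wording is: "Recombinant Bgl3A produced in Pichia pastoris retains about 90% activity after 1 h at 37 °C at pH 4–5 without substrate, and 40% or less at the other values tested between pH 2 and 11. Stability may depend on host glycosylation; the native enzyme was not tested." Assigning a range to the fungus's enzyme requires native material. O-site mutants or α-mannosidase trimming would test the glycan explanation, whereas Endo H or PNGase F alone would leave the O-glycans in place.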